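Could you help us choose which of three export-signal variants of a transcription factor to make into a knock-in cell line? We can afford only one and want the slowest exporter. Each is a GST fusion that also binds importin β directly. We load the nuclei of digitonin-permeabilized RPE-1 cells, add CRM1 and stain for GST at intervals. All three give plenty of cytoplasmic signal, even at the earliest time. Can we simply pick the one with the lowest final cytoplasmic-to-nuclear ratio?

Repeat the measurement before choosing. That early cytoplasmic signal may be protein that stuck to cell remnants during loading and never entered a nucleus. It looks like exported cargo, so you could end up selecting the least sticky variant. Put 0.01% Triton X-100 in both the loading and export mixes. At this dose it can suppress adhesion while preserving the nuclear barrier.

1. Permeabilize with digitonin and wash. Prepare a 1% Triton stock to dilute 1:100.
2. Load for 60 minutes at room temperature with 1 µM variant, 1 µM importin β1, 1 µM NTF2, 2 µM Ran, an energy-regenerating system and the Triton. Loading can work without leptomycin B.
3. In a pilot, also load with no blocker and with 1% BSA instead, processing and imaging everything alike. Triton may be slightly cleaner than BSA, but the evidence is narrow and qualitative, so check each variant.
4. Carry spare coverslips through the entire loading and export period, then stain for PARP without the usual permeabilization. Their nuclei should be blank, and those given 0.25% Triton should stain. This only tests a barrier to about 150 kDa, so also try a dextran near your fusions' size.
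5. Confirm that loading needs receptor and energy, and that cargo stays nuclear without export factors. Adopt the cleanest condition that passes. If there is leakage, reduce the Triton or use BSA at 10 mg/mL, since 1 mg/mL may not block enough.
6. Wash the loaded cells without fixing. Add 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton, or your validated alternative. Fix at time zero and at successive times.
7. Divide nuclear GST intensity by DNA stain intensity in at least 30 cells per variant and time.

Scale each curve to its starting value, and make the knock-in from the variant whose CRM1-dependent decline is reproducibly slowest.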